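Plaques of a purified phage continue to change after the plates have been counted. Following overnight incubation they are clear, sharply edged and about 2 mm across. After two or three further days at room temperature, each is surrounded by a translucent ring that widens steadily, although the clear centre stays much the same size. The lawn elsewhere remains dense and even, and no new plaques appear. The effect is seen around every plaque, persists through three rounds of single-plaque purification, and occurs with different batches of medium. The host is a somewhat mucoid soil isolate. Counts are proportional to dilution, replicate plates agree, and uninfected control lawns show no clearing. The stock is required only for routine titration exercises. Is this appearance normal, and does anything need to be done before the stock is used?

Yes, this is normal, and the stock can be used as it is. You are describing plaque haloes, which are common with phages of mucoid hosts.

The usual cause is a phage depolymerase, an enzyme that breaks down the capsule or slime around the bacteria. It is often part of the tail spikes, and lysed cells also release it in free form. The clear centre stops growing as the lawn matures and no longer supports much phage multiplication, but the enzyme keeps diffusing outwards and stripping polysaccharide from living cells. That makes the surrounding lawn more translucent without clearing it.

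The appearance alone doesn't prove which enzyme is involved, but you don't need to know that for titration. A halo around every plaque after three purifications points to a stable property of the phage, and your proportional counts, agreeing replicates and clean controls show that the assay is working.

For the exercises, a few habits will keep the results consistent:

1. Count after the same overnight incubation each time, while the edges are sharp, using plates with roughly 30 to 300 plaques. With 2 mm plaques, the lower half of that range is easier to read.
2. Count each clear centre as one plaque, even where haloes overlap. If you record plaque size, measure the centre and halo separately.
3. If counting has to wait, seal the plates and store them inverted at 4 °C. This slows the haloes, although it may not stop them completely.
4. Keep the stock at 4 °C in your usual phage buffer, and titre it shortly before each course so that you can choose suitable dilutions.

It is worth leaving one spare plate on the bench as a demonstration. Outline a few plaques on the base after the first night, and students can watch the haloes spread beyond the marks while the centres stay put.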